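Define a good result by its most familiar examples, and you will throw away good results that look different.

In hearing research, scalp electrodes reveal whether the brain follows a fluctuating tone. Checking only the main frequency misses healthy people whose response appears only at a neighbouring one, possibly because signals from different neural sources cancel.

In computational drug screening, researchers often keep only protein models that bind a test molecule as it binds in a crystal. That can eliminate the best model, perhaps because a pocket formed around an odd pose fits other drugs. The mechanisms differ, but both rules demand something that success does not require.

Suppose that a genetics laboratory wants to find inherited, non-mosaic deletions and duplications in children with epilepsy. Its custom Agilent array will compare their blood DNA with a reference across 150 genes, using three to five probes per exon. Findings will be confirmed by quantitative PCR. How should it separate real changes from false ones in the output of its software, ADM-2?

The tempting answer is to demand a higher score. But any score favours a certain kind of case, and raising it squeezes out the others. This one grows with both the depth of a change and the number of probes covering it. A real single-exon change is the counterpart of the unusual listener or model, and often only edges past a threshold of 6. A long, faint artifact can sail past 8. Moving from 6 to 8 can therefore sacrifice half the real findings while leaving the list hardly more reliable.

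The laboratory should call at 6, accepting as few as two probes. It should then require a third of each call's probes, and two in three-probe calls, to approach a whole copy's change: a log2 ratio of +0.5 for gains or −0.8 for losses. These cutoffs rest on limited evidence, so it should try them on known small variants, and have two people read every profile.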